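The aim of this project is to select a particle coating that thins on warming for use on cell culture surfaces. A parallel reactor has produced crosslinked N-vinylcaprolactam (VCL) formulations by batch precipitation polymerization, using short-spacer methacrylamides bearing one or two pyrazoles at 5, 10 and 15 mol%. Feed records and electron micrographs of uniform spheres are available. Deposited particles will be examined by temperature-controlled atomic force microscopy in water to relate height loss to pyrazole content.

**Primary variable.** Height loss will be analyzed against measured composition. Feed is unsuitable because these fast-reacting monomers can exclude VCL instead of becoming coated with it. Roughly twofold enrichment is plausible, and the highest feeds may yield essentially pure comonomer spheres. Their constant height could then be wrongly blamed on adhesion to the substrate.

**Composition.** Each product will be dialyzed, dried and weighed before proton NMR in CDCl3, with benzyl benzoate as internal standard. We will integrate a pyrazole signal above 6 ppm that is free of overlap. Comonomer moles will be calculated as n = n_s × (I/H)/(I_s/H_s), where I denotes integral, H proton count and s the standard. VCL moles will be v = (m − nM)/139.2, where m is dry mass in grams and M is comonomer molar mass. The reported fraction, n/(n + v), neglects crosslinker.

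**Screening.** Hydrodynamic size will be measured in suspension at 20 and 50 °C before any surface ramp. Products with constant size and no poly(VCL) signals will be classed as having excluded VCL. Those whose size and polydispersity increase will be flagged for aggregation, which may obscure collapse. Collapse will be accepted when turbidity changes, poly(VCL) NMR signals fade in D2O on heating, and both recover on cooling. Responsive products will advance to height measurements.

**Reformulation.** Failed formulations will preferably be remade with long-spacer pyrazole methacrylates. Where a short spacer is required, we will decrease its feed or program its addition for about three minutes after VCL and crosslinker begin polymerizing. Residual enrichment is expected, so the delay will be refined from new composition measurements. All remade particles will be imaged, since delayed dosing can produce raspberry or dumbbell shapes with some monomer choices.

**Interpretation.** This behavior is established for only a few pyrazole monomers, and its attribution to chain hydrophobicity remains a hypothesis. We will infer no universal loading limit and will assay any new comonomer separately.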